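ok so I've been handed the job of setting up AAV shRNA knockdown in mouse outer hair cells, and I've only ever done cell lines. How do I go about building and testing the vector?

Start with a U6-shRNA vector carrying a separate CAG-driven GFP reporter, and have a core package it in AAV-PHP.B or Anc80L65, which both reach neonatal outer hair cells. Screen three or four hairpins in cells expressing the mouse target, keeping two with at least 70% knockdown plus a nontargeting control. Grow plasmids in a stable strain and check the ITRs before packaging.

Inject about 1 µl at 10¹² to 10¹³ genomes/ml through the round window or posterior canal at P1 to P2. Learn this from someone experienced, practising with GFP-only virus.

At three to four weeks, measure knockdown in each turn by immunostaining or RNAscope, count hair cells, and record DPOAEs and ABRs. Use separate control animals, since virus can reach the opposite ear. If control hairpins damage cells, lower the dose or switch to a miR-30 design. Drive that with CAG or a Myo15 promoter, since the standard Myo7a promoter is unreliable in outer hair cells, especially basally.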